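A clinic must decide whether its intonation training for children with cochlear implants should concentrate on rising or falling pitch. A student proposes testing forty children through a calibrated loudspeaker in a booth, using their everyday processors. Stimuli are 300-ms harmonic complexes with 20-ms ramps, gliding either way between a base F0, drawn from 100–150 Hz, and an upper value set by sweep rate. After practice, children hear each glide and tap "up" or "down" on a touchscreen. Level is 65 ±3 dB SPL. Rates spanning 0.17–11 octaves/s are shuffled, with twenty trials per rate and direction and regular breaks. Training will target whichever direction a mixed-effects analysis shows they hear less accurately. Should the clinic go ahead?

Let's sit where the child sits. A sound lasts 300 ms, reaches us mainly as pulse envelopes on a few electrodes, and we must call it up or down. At the slowest rate it moves only about 0.05 octaves, probably too little for most implant users. We still have to tap something, so we fall back on a favourite button or a private rule. At the fastest rate it covers 3.3 octaves, passing well beyond the roughly 300 Hz where temporal pitch cues fade. We might then say "up" simply because something sounded high, whichever way it moved.

Could loudness give the answer away? The level rove weakens overall loudness cues, and any changes within a glide are part of listening through an everyday processor. Fatigue and learning should affect both directions similarly, given the practice, breaks and shuffling. The ramps should prevent clicks.

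The private rule is harder to dismiss. Suppose we hear no direction at all and tap "up" on 70% of trials. We score 70% on rises and 30% on falls, and appear to have a specific problem with falling pitch. If children share that leaning, a mixed-effects model will report it confidently. Signal detection analysis could separate bias from sensitivity, but this task yields just one sensitivity, for telling rises from falls. It cannot say which is heard better, so each direction needs its own comparison with a steady sound.

I am fairly sure the present design risks choosing a training target from answering habits. Before going ahead, we should make one change: use a three-interval odd-one-out task, with one glide among two steady tones, roving their pitches across the glide's range so that height alone is unhelpful. We can then compare rising and falling thresholds, and favour one direction only if they clearly differ.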